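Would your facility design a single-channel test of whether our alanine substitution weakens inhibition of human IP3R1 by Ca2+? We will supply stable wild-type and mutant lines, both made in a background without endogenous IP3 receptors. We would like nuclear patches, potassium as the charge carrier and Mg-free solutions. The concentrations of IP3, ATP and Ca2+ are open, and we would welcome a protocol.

Mixed tetramers would ordinarily complicate this, but your background rules them out. The delicate choice is how strongly to stimulate the channel through inputs that you aren't studying. Turning them all the way up is attractive for signal, yet it can bring a defective protein and a normal one to the same behaviour.

With IP3R1, the input to watch is free ATP. A Mg-free 5 mM solution saturates the receptor and can make an inhibitory-site mutant close normally, even across a tenfold change in IP3. This rests on one site and has no confirmed mechanism, but we would risk telling you that an important residue does nothing.

We propose 100 µM Na-ATP, near the EC50 of about 150 µM, with 1 µM IP3. We will survey 0.05, 0.2, 1, 10, 30, 100 and 300 µM free Ca2+, then add replicates where wild-type activity declines. Activation and inhibition will be fitted separately. A second series at 5 mM ATP will test ATP dependence, with chelator-buffered Ca2+ recalculated and measured for each solution. Finally, we will confirm any difference at 10 µM IP3.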